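Cells do not always deliver what they manufacture, and a molecule that never reaches its workplace is easily judged incompetent.

Take a fluorescent sensor for the metabolite NADPH. It works in a tube, yet with a long tether between its parts it fails to collect in chloroplasts, even when properly addressed. A shorter tether solves the problem, which remains unexplained.

Or take Cas13, which finds RNA targets with the help of short guides. Conventionally produced guides mostly stay inside the nucleus, so they perform poorly against cytoplasmic targets. The same sequences do better once exported. Both tools are let down by location.

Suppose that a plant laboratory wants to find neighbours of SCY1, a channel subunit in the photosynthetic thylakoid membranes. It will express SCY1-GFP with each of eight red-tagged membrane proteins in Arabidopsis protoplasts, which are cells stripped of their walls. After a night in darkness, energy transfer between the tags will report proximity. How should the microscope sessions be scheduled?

SCY1, too, must arrive before it can be judged. Held up in the stroma, the fluid around the thylakoids, it could miss its real neighbours, and the screen would discard them.

This particular delay depends on the surroundings, so no redesign is required. SCY1 stays stromal in dark protoplasts and reaches thylakoids in lit ones, probably because light strengthens the proton gradient that assists insertion.

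The schedule therefore starts with the plants. Grow them on a reversed cycle, with their 12-hour day falling overnight. Transfect in the evening, incubate for 12 hours at 22 °C under growth lights, and book the microscope for the morning. Confirm that each pair overlaps chlorophyll before counting any negative result.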